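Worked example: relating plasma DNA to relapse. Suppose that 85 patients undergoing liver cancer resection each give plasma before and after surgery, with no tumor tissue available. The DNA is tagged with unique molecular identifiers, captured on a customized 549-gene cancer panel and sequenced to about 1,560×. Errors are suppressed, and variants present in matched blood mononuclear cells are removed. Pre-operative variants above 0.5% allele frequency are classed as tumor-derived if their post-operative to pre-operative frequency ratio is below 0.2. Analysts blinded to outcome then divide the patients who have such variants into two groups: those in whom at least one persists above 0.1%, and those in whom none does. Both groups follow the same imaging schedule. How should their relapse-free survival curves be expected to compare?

Tumor DNA enters plasma from dying cells and clears with a half-life of roughly two hours or less. Once DNA from the resected mass has cleared, a persisting tumor variant suggests a remaining source. Molecular identifiers and blood-cell subtraction remove most sequencing errors and clonal hematopoiesis, the main competing sources.

At capture, mutations outside the panel are left behind, so the result might depend on the genes chosen. However, a 549-gene cancer panel should cover the common liver cancer drivers, and clearance after resection does not depend appreciably on which gene a fragment carries. Another panel would change how many patients are evaluable, but is unlikely to change the direction of the association.

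At sequencing, 0.1% of 1,560× is only one or two reads. Some residual disease will be missed, and an occasional error will count as persistence. Tracking only previously identified variants with error suppression limits false calls, so this should blur the groups without erasing their difference.

At classification, the ratio rule discards variants that fall less than fivefold, including real ones from substantial residual disease. Patients with only those variants leave the comparison altogether, so they do not contaminate the negative group, although a few with mixed behavior could. A variant falling from 5% to 0.4% qualifies and persists, whereas one starting at 0.6% has almost no room to do both. The persistent group is therefore enriched for high pre-operative tumor DNA, which itself tends to predict relapse and reinforces the expected direction.

Patients with at least one persisting variant should have shorter relapse-free survival, with a curve that drops earlier and stays below that of patients whose variants clear. The cleared group will still have relapses from undetected disease and new liver tumors. Attributing the whole gap to persistence would require accounting for pre-operative allele frequency and tumor burden.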